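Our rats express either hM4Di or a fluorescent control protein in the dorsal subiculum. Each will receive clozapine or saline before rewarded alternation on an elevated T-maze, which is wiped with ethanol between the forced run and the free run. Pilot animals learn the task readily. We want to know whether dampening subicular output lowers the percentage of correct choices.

A correct choice can come from remembering room location, heading, or the arm's smell, look and feel. Any one may suffice, so partial silencing can leave accuracy unchanged. Wiping addresses only smell. To make every arm feature useless, arm identity must stop predicting reward.

Therefore add a condition in which a cross maze, blocked into a T, turns unpredictably by 90° or 180° between runs. Keep the start fixed in the room and reward the location opposite the sample. Give at least four drug-free practice sessions, then test virus by drug under both stationary and rotated conditions.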